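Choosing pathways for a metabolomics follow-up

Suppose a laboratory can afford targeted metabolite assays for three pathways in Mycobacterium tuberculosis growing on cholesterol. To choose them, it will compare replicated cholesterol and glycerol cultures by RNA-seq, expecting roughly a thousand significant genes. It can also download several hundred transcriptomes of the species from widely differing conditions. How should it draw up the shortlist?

The shortlist depends on how genes are ranked. Genes that vary widely across conditions show larger log2 fold changes (LFC), so in this organism ranking by LFC favors habitually variable pathways. Regressing out that variability, called transcriptional plasticity (TP), shifts hits toward tightly constrained ones. Of all pathways found by either ranking, expect on average about a quarter only after adjustment and nearly a fifth only before it.

1. In the downloaded collection, remove genes under 150 bp or never expressed. Normalize by trimmed mean of M-values and compute reads per kilobase per million (RPKM).
2. Remove genes unexpressed in over 1% of samples or in the bottom 1% for Shannon diversity of RPKM across samples. Remove samples with over 5% of genes unexpressed.
3. On log2(RPKM + 1), fit gene standard deviations against means by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.
4. In the cholesterol comparison, retain genes with adjusted P < 0.05. Calculate the Spearman correlation of TP with |LFC|. If it is not positive, or too few genes remain for a stable fit, use LFC alone.
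5. Otherwise, fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for induced and repressed genes.
6. Score genes as sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value. State this formula, since the conventional 10^(e+m) gives different enrichment weights.
7. Verify that the correlation is now near zero, which checks only the computation. If a trend persists, try another span first.
8. Run preranked enrichment on the scores and on the same genes' LFC. At adjusted P < 0.1, label pathways gained, lost or consistent.

The adjusted ranking has not been shown to be more accurate, and it could discount important responses. Report both analyses and choose the three pathways from their combined hits, keeping lost pathways eligible and treating any gained pathway as a hypothesis for independent testing.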